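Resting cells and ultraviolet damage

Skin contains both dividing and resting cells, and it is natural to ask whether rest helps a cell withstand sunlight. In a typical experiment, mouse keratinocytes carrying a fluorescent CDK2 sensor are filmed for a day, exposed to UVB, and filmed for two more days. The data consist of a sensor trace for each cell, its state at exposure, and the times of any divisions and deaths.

Stress can drive cycling cells into quiescence, so a label assigned at exposure may be outdated within hours. If a fraction f converts, survival among initially cycling cells is f × S(converting) + (1 − f) × S(persistent). When converters survive as well as resting cells, 75% conversion hides three quarters of the advantage of rest.

Read the cytoplasmic-to-nuclear sensor ratio throughout the film, including in daughters. Divide lineages into those already quiescent, those that convert, and those that stay active. Conversion includes both producing CDK2-low daughters and losing activity without mitosis. Report each class's share and Kaplan–Meier curve beside the two-group result.

Early deaths cannot be counted as conversions, which exaggerates protection. Therefore, also classify living cells once most conversions are over, and compare only their later survival. Finally, test p21-knockout cells, confirming that they fail to rest. Protection predicts extra deaths after UVB beyond any difference in sham-exposed cultures.

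The supporting evidence comes from one epithelial line, so measure f in keratinocytes. Two groups suffice if it is small.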